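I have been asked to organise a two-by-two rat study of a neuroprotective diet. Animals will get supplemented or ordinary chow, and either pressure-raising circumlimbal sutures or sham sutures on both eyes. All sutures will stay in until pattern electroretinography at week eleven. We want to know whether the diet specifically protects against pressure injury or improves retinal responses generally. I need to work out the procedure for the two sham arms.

Above all, I must tie the shams with visible gaps and then follow their pressure every week. In Long Evans rats, a snug loop with a normal reading at surgery leads to sustained hypertension in roughly half of eyes within three to five weeks. I will assume our animals need watching whatever their strain.

That matters for this design because hypertensive eyes lose ganglion cells. If the diet protected those eyes in my sham arm, I could mistake protection from pressure for a general benefit.

I will start with a week of rebound tonometry on alternate days to settle the rats, then collect baselines. Under ketamine-xylazine, I will thread 8-0 nylon beneath the conjunctiva five or six times, 1.5 mm behind the limbus, without entering the sclera. I will finish with a slipknot and three simple throws, checking that I can see space between thread and conjunctiva. Both eyes get the same treatment, so my model must nest them within the rat.

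My first postoperative reading comes at two minutes. After that I will measure awake animals weekly between 10 am and noon. Two values within 2 mmHg get averaged, and a wider disagreement means taking the median of three.

Could I skip those sessions once the loops are slack? No, because loose tying only makes hypertension less common. The thread may tighten over time and raise episcleral venous pressure, or scarring at the passes may block drainage, in which case slack might help only partly. Weekly measurements reveal the failures under either explanation. Loose shams also lose some acuity, so I won't describe them as untouched eyes.

For acceptance I will require at least 80% of readings below 20 mmHg, a practical rule even though it could admit milder rises. I will put it in the protocol today and remove failing eyes from both sham arms before opening the week-eleven recordings.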